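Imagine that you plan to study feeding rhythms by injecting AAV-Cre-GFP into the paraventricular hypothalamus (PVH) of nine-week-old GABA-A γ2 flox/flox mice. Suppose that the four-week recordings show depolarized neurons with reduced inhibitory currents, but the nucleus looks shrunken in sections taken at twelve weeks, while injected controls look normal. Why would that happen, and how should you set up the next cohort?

Losing γ2 in adulthood kills mouse PVH neurons, with abundant apoptosis by eight weeks and visible tissue loss by twelve. Virus or surgery alone does not do this. Excitotoxicity is the likely mechanism but remains unproven, and lost synaptic or trophic support could be responsible. Chronic excitation is not always lethal, since NaChBac raises PVH firing without increasing cleaved caspase-3.

1. Do not rely on an earlier readout, because the start of the dying has not been pinned down.
2. Breed a Cre-activated, constitutive Rosa26 γ2 copy into the floxed line and inject at 8–10 weeks. This flattens inhibitory and feeding rhythms, with no cleaved caspase-3 at 14–15 weeks.
3. Verify steady, near-native γ2 protein at zeitgeber times 0, 6, 12 and 18, because too much or too little could also alter feeding.
4. Count NeuN-positive neurons and stain for cleaved caspase-3 at physiology and at the endpoint, because recordings overlook dead cells and one stain can miss earlier losses.
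5. Accept a signaling interpretation only when both survival measures match injected controls.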